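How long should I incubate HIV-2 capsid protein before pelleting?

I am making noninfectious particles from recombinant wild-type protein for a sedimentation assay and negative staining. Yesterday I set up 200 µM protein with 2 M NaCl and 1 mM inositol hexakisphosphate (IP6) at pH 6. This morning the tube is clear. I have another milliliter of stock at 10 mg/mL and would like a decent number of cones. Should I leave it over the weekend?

Waiting is unlikely to help, and neither is more NaCl. This protein can sit for days in 3 M NaCl with IP6 without assembling. Start again with 1 M potassium glutamate, and you should see haze within minutes. The anion is what counts, so sodium glutamate is fine too. Do not assume acetate will work.

Your second change is to use pH 7.0, which gives cones, tubes and a few spheres. People use pH 6 for HIV-1 cones, but HIV-2 in acidic glutamate makes predominantly small spheres.

For 200 µL, premix 80 µL of 2.5 M glutamate, 10 µL of 1 M potassium HEPES and 4 µL of 50 mM IP6, all adjusted to pH 7.0, with 2 µL of water. Finish with 104 µL of your protein, as the reaction can take off immediately. Give it an hour at 37 °C, or several if it lags. You can track it at 350 nm, blanking on the same mixture without protein. About 0.7 M glutamate slows things enough to compare quick reactions.

Make your grid before centrifuging. Let 3.5 µL sit for 90 seconds, wash with 2% uranyl acetate, and stain with the same solution. Centrifuge what remains for ten minutes at 16,000 × g at room temperature, rinse with complete assembly buffer, and load total, supernatant and pellet side by side.

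A heavy pellet could just be aggregate, so look for ordered particles. Sort at least 50 from different parts of the grid, and ignore modest differences because they stick unevenly. For more cones, concentrate your stock and push the reaction toward 500 µM. Going to pH 8 favors tubes, and skipping IP6 leaves open tubes and sheets.

Reports from different labs conflict, the evidence is narrow, and the mechanism is unsettled. Verify it with matched chloride and glutamate tubes at pH 7.0, particularly if you move to interface mutants or other lentiviruses.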